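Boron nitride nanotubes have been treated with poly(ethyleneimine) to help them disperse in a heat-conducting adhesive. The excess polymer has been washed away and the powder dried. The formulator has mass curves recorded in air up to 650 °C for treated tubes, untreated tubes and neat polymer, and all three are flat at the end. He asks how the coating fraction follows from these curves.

The standard calculation assigns the blank-corrected mass loss to polymer, and its weakness is that any support burning with the coating gets counted too. That appears to happen with polyamine-coated oxidized carbon nanotubes, for which a nitrogen balance is preferable. These tubes, however, are boron nitride, which resists air to roughly 800 °C and has no carbon skeleton to lose as gas. The standard calculation therefore applies.

Start with one gram of dry treated powder containing x grams of coating. Over a common interval, from the end of drying to 650 °C, call the fractional losses of neat polymer, untreated tubes and treated tubes p, u and t.

The coating gives up xp grams, and the tubes give up (1 − x)u grams. The instrument sees their sum, so t = xp + (1 − x)u. Subtracting u leaves t − u = x(p − u), and hence x = (t − u)/(p − u).

He can report 100x as the coating percentage. Nitrogen analysis would be a poorer choice here, since the support itself is rich in nitrogen.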